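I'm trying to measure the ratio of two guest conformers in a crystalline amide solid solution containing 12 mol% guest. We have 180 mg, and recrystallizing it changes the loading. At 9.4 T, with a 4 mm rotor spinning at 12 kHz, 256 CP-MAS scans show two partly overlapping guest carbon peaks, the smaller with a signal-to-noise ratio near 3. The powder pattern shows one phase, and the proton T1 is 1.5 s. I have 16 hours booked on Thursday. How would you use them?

I would run the sample as it is and collect more scans. Weak peaks become impractical when the proton T1 reaches hundreds or thousands of seconds, and dry ball-milling with a little anhydrous CuCl2 is then worth trying. Your T1 is already 1.5 s, about where that treatment would hope to leave it. Ordinary averaging will do the job.

1. Set the magic angle, tune the probe, and optimize cross-polarization and decoupling using the strong host signals. Make sure no host spinning sideband falls on the guest peaks, and adjust the spinning rate if one does.

2. Use a recycle delay of 1.3 × T1, or about 2 s. Confirm that your contact and decoupling times keep the probe within its duty-cycle limit.

3. Collect 25,600 scans, which will take roughly 14.5 hours. That is 100 times your present count. Signal-to-noise grows with the square root of the count, so expect the smaller peak to reach about 30.

4. Save the data in four equal blocks. Compare host peak positions and widths for drift before adding the blocks together.

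5. Phase the sum, correct its baseline, and fit the guest region with two components. Divide each area by their total to obtain the fractions. Inspect the residuals, then vary the linewidth constraints and fit the blocks separately to judge the uncertainty.

6. Compare the same carbon site in both conformers. Their cross-polarization efficiencies should be similar unless their mobility or nearby protons differ. If you need a tight ratio, test a second contact time in a later session.

7. Check the assignment and fractions against independent information, such as a single-crystal disorder refinement, if you can obtain it.

This fits within your booking and leaves the powder available for other measurements.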